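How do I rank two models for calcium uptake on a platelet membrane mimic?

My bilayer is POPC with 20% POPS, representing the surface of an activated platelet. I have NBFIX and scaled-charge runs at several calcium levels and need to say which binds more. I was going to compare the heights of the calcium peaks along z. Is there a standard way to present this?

Best answer: Present contacts, because peak height mixes coordinated ions with hydrated ones at equal depth. Select the phosphate, ester carbonyl and serine carboxylate oxygens. The carboxylates matter, since NBFIX calcium can favor them. Find the mean number of distinct ions within 0.325 nm of that selection and divide by the total lipid count. Graph this against free calcium, taken as 55.5 M times ions per water far from the membrane. NBFIX binds much less on pure phosphatidylcholine, but findings with phosphatidylserine vary, so read your ranking from these curves at equal free calcium.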